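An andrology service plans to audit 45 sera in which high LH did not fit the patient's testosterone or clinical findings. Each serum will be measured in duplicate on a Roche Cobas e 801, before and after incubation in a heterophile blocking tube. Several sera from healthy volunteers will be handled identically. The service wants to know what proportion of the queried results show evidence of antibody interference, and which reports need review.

The standard before-and-after comparison is suitable for this audit. Spurious increases caused by blocking tubes are a concern for Beckman Access/DxI LH, whose particles carry goat anti-mouse complexes that may react with the blocker. Our measurements use the Roche assay, which does not share that design and ordinarily changes little with treatment. No additional platform is therefore planned.

We will average the duplicates and express each treated result as a percentage change from its untreated partner. Replicates will supply the coefficient of variation (CV), and the volunteer sera will show how much change routine handling produces. A fall that exceeds both 2.8 × CV and the changes in those controls will be classed as probable heterophile interference.

The main outcome will be the number of such sera divided by 45, with a 95% Wilson confidence interval. Their original reports will be flagged for the requesting clinicians. Other sera will be recorded as showing no interference detectable with this blocker, and any continuing clinical mismatch will receive the service's normal follow-up.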